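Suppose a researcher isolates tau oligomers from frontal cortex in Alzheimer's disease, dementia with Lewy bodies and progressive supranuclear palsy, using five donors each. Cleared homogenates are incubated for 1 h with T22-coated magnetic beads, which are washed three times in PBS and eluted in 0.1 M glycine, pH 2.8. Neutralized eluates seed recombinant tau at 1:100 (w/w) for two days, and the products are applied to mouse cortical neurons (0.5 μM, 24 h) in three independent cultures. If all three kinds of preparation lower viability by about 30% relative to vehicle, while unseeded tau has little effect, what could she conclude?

I first wonder what reaches the neurons besides tau. Alzheimer's and Lewy body cortex often contain β-amyloid, and some could survive three PBS washes and elute from the beads. But 0.5 μM full-length tau is roughly 23 μg/mL, so the 1:100 seed contributes only about 0.23 μg/mL. Even if a tenth of that were β-amyloid, it would be roughly 5 nM, well below the high nanomolar to micromolar levels usually needed for this much viability loss in a day. Progressive supranuclear palsy tissue also generally has little amyloid, yet its preparations are equally toxic. That makes amyloid an unlikely driver, either directly or by shaping the aggregates.

Next I ask whether equal toxicity implies equivalent oligomers. It needn't, because different conformers could give similar losses at one dose and time, particularly if the response has plateaued. That limits comparisons between diseases, but leaves the contrast with unseeded tau intact. The weak effect of unseeded tau also argues against the recombinant protein or its contaminants being responsible.

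I think she can conclude that T22-captured material from all three diseases seeds recombinant tau into preparations toxic to mouse cortical neurons, with no evident difference between diseases at 0.5 μM over 24 hours. Seeded tau assemblies are the likeliest cause. Whether they share a structure, or match the potency of the original brain oligomers, remains a separate question.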